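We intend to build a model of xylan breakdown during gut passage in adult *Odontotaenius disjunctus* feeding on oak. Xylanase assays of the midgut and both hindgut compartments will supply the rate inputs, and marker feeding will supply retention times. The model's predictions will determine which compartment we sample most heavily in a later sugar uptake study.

Rate inputs will come from luminal contents. Whole segments would make the midgut input about five times larger without a comparable hindgut increase, reversing their order before modeling begins.

We will slit each segment, collect its contents with the wood, and sum soluble and particle-extracted activity per gram of beetle. Walls will be assayed and reported separately, since their enzymes' access to wood remains unsettled.

Capacity alone does not establish where digestion occurs, so we will allocate sampling using predictions that combine luminal activity with retention time.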